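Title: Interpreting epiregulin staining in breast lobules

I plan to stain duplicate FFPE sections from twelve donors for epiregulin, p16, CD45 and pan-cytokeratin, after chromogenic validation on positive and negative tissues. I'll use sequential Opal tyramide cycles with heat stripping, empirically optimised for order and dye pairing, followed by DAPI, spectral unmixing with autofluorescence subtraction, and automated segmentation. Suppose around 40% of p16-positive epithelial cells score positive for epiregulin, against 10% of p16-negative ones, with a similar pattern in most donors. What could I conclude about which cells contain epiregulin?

A fourfold association could arise artificially if one marker's signal appeared in the other's channel. Residual antibody or spectral leakage would have to turn roughly a third of otherwise epiregulin-negative, p16-positive cells positive to raise 10% to 40%. Optimised stripping, dye pairing and unmixing make that unlikely, and gross carryover would reproduce the p16 pattern conspicuously. Depletion of tyramide binding sites would tend to hide double positives.

Signal could also be assigned to the wrong cell. Tyramide deposits within roughly a micrometre or less, against cell diameters near 10 μm, so diffusion is minor. Segmentation can mix adjacent cell edges, including those of leukocytes, but explaining a 30-point gap would require frequent, selective contact with epiregulin-rich neighbours. CD45 and cytokeratin make that visible, and some blurring of the difference is more likely.

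Population size matters when asking where most positive cells lie. If, for illustration, 5% of epithelial cells express p16, then 1,000 cells include 20 double positives and 95 positive for epiregulin without p16. The p16-positive cells supply the majority only when they exceed 20% of the epithelium.

The supported conclusion is that p16-positive lobular epithelial cells are about four times as likely to contain detectable epiregulin, a pattern shared by most donors. Epiregulin is neither universal among them nor exclusive to them. The staining locates the protein, without establishing synthesis, secretion or senescence in those cells.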